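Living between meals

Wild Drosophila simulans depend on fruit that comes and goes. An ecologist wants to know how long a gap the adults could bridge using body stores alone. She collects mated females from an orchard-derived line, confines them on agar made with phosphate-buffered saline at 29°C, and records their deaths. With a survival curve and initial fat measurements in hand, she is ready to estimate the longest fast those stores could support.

A survival curve measures reserves only if nothing else shortens life. In D. melanogaster, saline agar can fail this condition by days. Females especially live longer on the mineral fraction of the chemically defined, or holidic, diet, with an upper range near ten days at 29°C. The evidence is slender, and the benefit must be tested afresh in D. simulans.

The essential step is therefore to compare media. Flies are divided among saline agar, water agar, mineral agar, and mineral agar lacking acetic acid, ideally adjusted to equal pH. The fourth removes about 10 kcal/L, which seems to explain little of the benefit. Any survival difference among calorie-free treatments shows that the shorter time is not determined solely by stores.

A litre of mineral agar begins with 20 g agar autoclaved in about 850 mL purified water. Once near 60°C, it receives 100 mL sterile buffer made with 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃. Separate stocks supply CaCl₂·6H₂O (250 mg), MgSO₄ (250 mg), FeSO₄·7H₂O (25 mg), ZnSO₄·7H₂O (25 mg), CuSO₄·5H₂O (2.5 mg) and MnCl₂·4H₂O (1 mg). Water completes the volume, and all other nutrients are withheld. These quantities should be confirmed against the standard formulation.

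Groups of 15 mated females are kept at 65% humidity, moved every two days and inspected twice a day. Triglyceride and glycogen are measured close to death, because neither consistent replicates nor dwindling droplets establish exhaustion.

A pilot curve sets the dissection schedule, which should span at least seven days if survival permits. In D. melanogaster, oenocytes fill as the fat body empties over some three days. They later lose droplets, and small ones emerge in adjacent fat body beyond about day five. Brief assays capture only the first phase.

The final estimate applies to the medium, line, sex and temperature tested.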